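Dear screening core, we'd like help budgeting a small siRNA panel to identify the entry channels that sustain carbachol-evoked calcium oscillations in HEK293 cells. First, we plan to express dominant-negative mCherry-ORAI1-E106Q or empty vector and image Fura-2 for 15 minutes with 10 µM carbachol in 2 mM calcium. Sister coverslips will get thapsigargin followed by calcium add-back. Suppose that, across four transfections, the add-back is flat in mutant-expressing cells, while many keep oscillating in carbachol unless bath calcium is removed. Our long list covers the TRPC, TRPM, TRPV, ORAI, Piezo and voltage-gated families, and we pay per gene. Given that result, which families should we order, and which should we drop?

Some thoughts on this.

The tempting reading is that ORAI has been eliminated, so another family must sustain the oscillations. Their dependence on bath calcium does suggest continuing entry, but I need to consider how much entry they require and whether the add-back would detect it.

Each spike mostly recycles calcium between the ER and cytosol, so influx only has to replace the fraction pumped out of the cell. A trickle could do that. After thapsigargin, the same trickle could be balanced by plasma membrane pumps and mitochondrial uptake, leaving bulk Fura-2 essentially flat. With SERCA working in carbachol, it could instead be captured into the ER and released as full spikes.

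Would E106Q leave such a trickle? It poisons channels by assembling with native subunits, including ORAI2 and ORAI3, but channels made before transfection or assembled without the mutant can escape. Four transfections make a technical fluke unlikely, yet would reproduce this residual activity just as faithfully. Untransfected bystanders are a small concern if the oscillating cells were scored by mCherry.

I should still weigh a separate channel. TRPC is the best rival, since carbachol activates phospholipase C, but nothing here favours it over residual ORAI, the established store refilling route in these cells. HEK293 cells have little voltage-gated calcium current, and there is no mechanical, thermal or other specific stimulus pointing to Piezo, TRPV or TRPM. Even the store-independent, arachidonate-regulated route is built from ORAI subunits.

I think it likely, though unproven, that these oscillations still run on ORAI. I would order ORAI1, ORAI2 and ORAI3, and drop TRPC, TRPM, TRPV, Piezo and the voltage-gated families from this round. Include a combined triple knockdown, also in the E106Q background, because partial depletion may leave enough entry, and score the persistence of oscillations late in the recording rather than add-back.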